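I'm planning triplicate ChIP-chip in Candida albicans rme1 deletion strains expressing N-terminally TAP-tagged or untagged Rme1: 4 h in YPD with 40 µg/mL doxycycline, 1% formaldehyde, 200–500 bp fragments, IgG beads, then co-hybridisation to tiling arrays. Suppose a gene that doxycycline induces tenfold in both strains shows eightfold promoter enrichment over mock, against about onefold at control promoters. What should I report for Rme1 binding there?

If a binding call here proved wrong despite clean controls, the likeliest cause would lie at crosslinking. Active genes have open chromatin and can be recovered nonspecifically, while quiet control promoters would reveal nothing of this. However, the gene is induced tenfold in both strains, so the mock has comparable transcription and accessibility. Background from shearing, bead adhesion or doxycycline treatment should largely cancel in the ratio.

What the untagged strain cannot reveal is incidental crosslinking of abundant TAP-Rme1 to open chromatin, because only the tagged protein is captured by IgG. This effect is real, but it tends to give modest, broad enrichment over the most heavily transcribed genes, including their coding regions. To overturn the call, it would have to supply most of an eightfold promoter signal. Tenfold induction does not itself imply such extreme absolute transcription, so this is the less likely explanation. The tiling data already allow a check: with 200–500 bp fragments, specific occupancy should give a localised upstream peak, whereas the artefact should spread along the gene and recur at unrelated, highly expressed loci.

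The result should be reported as Rme1 binding at this promoter, with about eightfold enrichment, or 3 log2 units, over the untagged control after 4 h of induction in YPD. The enrichment should not be divided by the tenfold expression change, since that change is shared by both strains. The claim covers promoter occupancy under these conditions, and does not by itself show direct DNA contact or that binding causes the induction.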